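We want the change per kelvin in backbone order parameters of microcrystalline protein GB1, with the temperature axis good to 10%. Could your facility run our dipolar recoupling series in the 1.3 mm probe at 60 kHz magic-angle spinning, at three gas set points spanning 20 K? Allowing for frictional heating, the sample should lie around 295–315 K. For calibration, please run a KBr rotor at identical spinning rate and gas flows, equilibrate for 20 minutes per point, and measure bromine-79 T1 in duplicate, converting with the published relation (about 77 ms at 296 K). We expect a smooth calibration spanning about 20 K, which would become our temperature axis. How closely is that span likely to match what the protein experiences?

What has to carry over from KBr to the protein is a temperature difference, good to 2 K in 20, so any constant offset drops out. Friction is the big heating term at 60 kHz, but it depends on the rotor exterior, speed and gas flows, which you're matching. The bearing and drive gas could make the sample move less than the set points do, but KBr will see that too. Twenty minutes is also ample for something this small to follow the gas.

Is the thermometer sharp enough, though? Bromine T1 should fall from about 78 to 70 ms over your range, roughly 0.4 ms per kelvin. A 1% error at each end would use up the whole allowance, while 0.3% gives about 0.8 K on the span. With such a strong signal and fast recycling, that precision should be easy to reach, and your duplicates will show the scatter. But what would tell us if those milliseconds were being turned into the wrong number of kelvin? Both duplicates go through the same formula, so they'd share the error. And I've just allowed that the sample may move less than the gas, so a reading of 20 K could be an inflated measure of a smaller change. Nothing in your calibration separates those cases.

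Logic only gets me as far as that gap. It took measurement to find that bromine T1 sometimes reads a room-temperature span up to about 50% too wide, which would flatten your change per kelvin well beyond your tolerance. Results are sparse and mixed between labs, and the reason isn't established, so we need to test our own probe.

I wouldn't count on a 10% match from T1 alone. Let's run your series, and add a sealed methanol rotor at identical speed, flows and set points, reading temperature from the separation of its two proton peaks. We'll also take the bromine shift from the KBr spectra, corrected for field drift. If either KBr span agrees with methanol within 1–2 K, methanol becomes your axis. Failing that, we'll give you slopes on each scale and say that the 10% target remains unconfirmed.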